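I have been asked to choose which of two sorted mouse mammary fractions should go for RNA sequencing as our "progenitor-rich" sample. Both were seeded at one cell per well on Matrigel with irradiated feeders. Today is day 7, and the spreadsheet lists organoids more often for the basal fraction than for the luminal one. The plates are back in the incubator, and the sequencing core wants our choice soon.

My choice rests on progenitor frequency, but these scores also reflect clone size. Luminal clones run small, so inspection could miss about half and invent a basal advantage. Before choosing, I will dissociate every well separately, including those that look empty, and replate each into an adherent colony assay. After 6–7 days, frequency is colony-yielding wells divided by wells assayed. Separately, I will calculate each clone's output as colonies divided by the fraction plated. If only output differs, neither sample deserves the label "progenitor-rich" over the other.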